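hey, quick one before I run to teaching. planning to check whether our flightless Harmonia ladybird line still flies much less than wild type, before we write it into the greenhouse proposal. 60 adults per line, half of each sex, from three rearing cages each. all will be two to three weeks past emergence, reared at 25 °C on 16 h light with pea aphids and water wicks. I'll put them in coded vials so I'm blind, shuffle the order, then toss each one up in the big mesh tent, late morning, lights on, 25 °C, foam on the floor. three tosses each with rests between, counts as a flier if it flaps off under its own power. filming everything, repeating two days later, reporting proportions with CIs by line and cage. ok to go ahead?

The main thing to ask is whether a beetle that can fly will be ready and willing to do so when you toss it. Newly emerged adults have soft cuticle and immature flight muscles, but at two to three weeks yours are well past that stage. Long days, warmth and aphids should keep them out of diapause, and testing in late morning under lights at their rearing temperature means they will be neither chilled nor at rest for the night.

Being put in a vial and tipped out can make a ladybird tuck in its legs, reflex bleed and play dead, so a capable flier might simply drop. That response is usually brief, though, and three tosses with rests, repeated on another day, give it several chances. The wild types get identical handling, so widespread reluctance would show up as poor flight in that group. A short wait without food should matter little to a well-fed adult, and shuffling spreads the waiting time across both lines.

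The opposite error would be counting a slowed fall as flight, since flightless Harmonia can still have full wings and open them in the air. Your requirement for powered departure handles that, with video to settle doubtful cases. The foam makes injury unlikely, and two days is ample recovery from such brief efforts. Heavy, egg-laden females may fly less readily, but the sexes are balanced between lines.

Tossing also tests ability more than the inclination to leave a plant, so it won't give you a greenhouse dispersal rate. It does suit your question, because any flight regained in the line should show when the beetles are airborne and have reason to use it. Sampling three cages should also help reveal patchy recovery.

Yes, go ahead as planned. I'm fairly confident that the risk of a misleading result is low, and that a clear gap would support saying the line still flies much less than wild type.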